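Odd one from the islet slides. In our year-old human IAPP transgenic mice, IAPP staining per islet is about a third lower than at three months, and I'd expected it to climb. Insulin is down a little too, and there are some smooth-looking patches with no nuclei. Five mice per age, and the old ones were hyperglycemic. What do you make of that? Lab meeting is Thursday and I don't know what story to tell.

My best bet is islet amyloid. Smooth patches without nuclei in old, hyperglycemic human IAPP mice are the classic picture. Many IAPP antibodies stain amyloid poorly because the epitope is buried in the fibrils, so total IAPP could have climbed while your signal fell.

Beta cell loss or degranulation probably contributes too, since both accompany hyperglycemia and would explain the lower insulin. Fibrosis is a less likely explanation for the patches.

Before Thursday, I would do the following:

1. Look at the patches in your existing IAPP images. If they are pale or stained only at the rim, the antibody may be missing deposits. If they are bright, cell loss or degranulation better explains the drop.

2. Run thioflavin S on both ages, plus an old nontransgenic pancreas if available, since mouse IAPP does not form amyloid. Try 0.5% for about five minutes, then rinse in 70% ethanol and water. Congo red with apple-green birefringence is a good alternative. If both are negative, try a trichrome for collagen.

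3. Repeat the IAPP stain on adjacent sections with and without 70 to 88% formic acid for about five minutes. Patches that gain signal support masking. Use charged slides because sections can lift, and keep thioflavin on untreated sections because the acid disrupts amyloid.

4. Measure amyloid and insulin-positive area as fractions of islet area, and IAPP intensity within insulin-positive cells. Less insulin-positive area suggests cell loss, while dimmer cells suggest degranulation. Include the patches in your islet outlines, and treat each mouse as one replicate.

If retrieval is inconclusive, try an antibody to another epitope, or measure IAPP in formic acid extracts of any frozen pancreas.

For lab meeting, say that detectable IAPP falls with age while apparent deposits emerge, and that your working model is amyloid accumulation with beta cell failure. Hold off on claiming that IAPP production falls or that amyloid caused the diabetes.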